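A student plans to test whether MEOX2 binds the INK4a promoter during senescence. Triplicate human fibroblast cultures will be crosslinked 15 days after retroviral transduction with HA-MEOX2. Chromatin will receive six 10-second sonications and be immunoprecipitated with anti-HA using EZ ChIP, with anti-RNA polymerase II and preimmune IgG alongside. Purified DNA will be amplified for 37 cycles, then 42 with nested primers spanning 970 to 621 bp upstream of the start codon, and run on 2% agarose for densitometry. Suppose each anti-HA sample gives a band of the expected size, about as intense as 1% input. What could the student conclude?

The bands seem to show that MEOX2 binds the INK4a promoter, with about 1% recovery. However, every immunoprecipitation carries some nonspecific chromatin, and an overexpressed DNA-binding protein may add more. Could that background give an equally bright band? Here it easily could. Roughly 35 to 40 efficient cycles can make a few molecules visible, so 79 nested cycles will drive both trace background and 1% input to a plateau. Densitometry then says nothing useful about starting amounts, and even a blank IgG lane would not establish site specificity.

Testing binding requires qPCR, comparing the promoter with unrelated loci, IgG and anti-HA precipitates from untagged cells. The present bands show only that some promoter DNA reached the PCR.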